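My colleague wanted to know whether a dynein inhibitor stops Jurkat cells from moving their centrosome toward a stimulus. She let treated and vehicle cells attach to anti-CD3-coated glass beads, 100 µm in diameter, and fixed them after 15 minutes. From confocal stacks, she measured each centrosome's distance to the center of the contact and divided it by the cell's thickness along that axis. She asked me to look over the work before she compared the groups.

Her measurement is sound. Centrosome-to-bead distance misleads when Jurkat cells engulf beads a few micrometers wide, since a bead in the cytoplasm can lie near the centrosome without a surface synapse. Her beads are 100 µm across, however, and a cell of 10–12 µm cannot enclose one. Each cell is effectively sitting on a gently curved floor, so every contact is external. She needs no uptake stain or replacement assay. I told her to compare the normalized distances between inhibitor and vehicle as she had intended.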